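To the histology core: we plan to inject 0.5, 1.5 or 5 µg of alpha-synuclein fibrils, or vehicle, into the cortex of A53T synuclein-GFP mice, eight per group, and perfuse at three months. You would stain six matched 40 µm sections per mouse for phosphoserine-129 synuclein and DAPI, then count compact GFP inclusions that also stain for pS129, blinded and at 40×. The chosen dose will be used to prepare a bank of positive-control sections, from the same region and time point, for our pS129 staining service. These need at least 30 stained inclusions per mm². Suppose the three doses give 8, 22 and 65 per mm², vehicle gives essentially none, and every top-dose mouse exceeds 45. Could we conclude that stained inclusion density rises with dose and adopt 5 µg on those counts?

The first thing I'd ask is whether the fibril groups could score for something other than induced inclusions. Needle injury and spontaneous aggregation in an A53T line are both candidates, but the vehicle mice share the surgery, transgene and age, and they give essentially none. The injected material itself is a real difference, and there is more of it at each dose. However, it carries no GFP, so requiring compact GFP together with pS129 means you are counting aggregates that contain the mouse's own transgenic protein, rather than leftover inoculum alone.

Could bright GFP be leaking into the pS129 channel? Vehicle sections would not test that well, because they lack compact inclusions. But a red or far-red secondary with ordinary filters separates readily from GFP, and such inclusions are typically heavily phosphorylated at serine 129, so nothing here suggests a false signal.

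Then there is the tissue itself. The top dose might cause some cortical shrinkage, but it would have to lose about two thirds of its area to turn 22 per mm² into 65, which would be obvious on DAPI. Overlapping inclusions in 40 µm sections would tend to undercount the densest group and flatten the trend. Matched sections and blinding deal with selective counting, and since every top-dose mouse exceeds 45, no single animal is carrying the result.

That leaves whether the counts apply to the bank. You will use the same region, time point and stain, and stained density is exactly the property you need. The middle dose falls short of 30, while even the lowest top-dose mouse clears it by more than half.

So yes, on those counts I would conclude with high confidence that stained inclusion density rises across the tested doses, and adopt 5 µg as planned.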